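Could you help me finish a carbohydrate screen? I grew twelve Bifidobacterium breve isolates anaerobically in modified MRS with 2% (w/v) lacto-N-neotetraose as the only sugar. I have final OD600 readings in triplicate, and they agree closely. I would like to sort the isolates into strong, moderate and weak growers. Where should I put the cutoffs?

Set cutoffs after testing lower concentrations. Final biomass can fall as oligosaccharide concentration rises, so 2% may miss nearly half a strain's best yield, however closely replicates agree. Evidence for this is narrow and concerns 2′-fucosyllactose, so check your own sugar.

Grow the isolates on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate for about 72 hours, holding inoculum and medium strength constant. Include no-sugar and lactose controls. Plot blank-corrected final OD against concentration, confirm each peak independently, and grade on that peak, stating its concentration.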